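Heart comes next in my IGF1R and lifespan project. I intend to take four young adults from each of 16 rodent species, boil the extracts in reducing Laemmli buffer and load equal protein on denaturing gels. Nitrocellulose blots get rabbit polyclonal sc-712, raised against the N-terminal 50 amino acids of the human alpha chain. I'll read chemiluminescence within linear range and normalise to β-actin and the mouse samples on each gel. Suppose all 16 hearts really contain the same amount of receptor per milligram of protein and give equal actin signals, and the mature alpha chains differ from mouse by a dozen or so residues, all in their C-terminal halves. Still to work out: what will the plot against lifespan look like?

Let's follow the receptor from heart to band. It starts as a precursor, which is cleaved into alpha and beta chains held together by disulfides. Boiling in reducing Laemmli buffer separates and unfolds them, so the alpha chain runs at roughly 130 kDa. The beta chain goes elsewhere, unseen by our antibody, and any uncleaved precursor stays near 200 kDa. We could lose some receptor in an insoluble pellet or during transfer, but shared losses cancel against mouse. Species differences in glycosylation may shift the band a little, but should barely change its integrated signal.

Now we reach the antibody, where sequence differences could masquerade as abundance. If longer-lived species had substitutions in the recognised region, weaker binding could draw a false slope. But sc-712 targets the first 50 residues, and our substitutions all lie in the C-terminal half of a chain about 700 residues long. Every species therefore presents the same target. Distant substitutions might matter through folding, but we have denatured the protein. Any mismatch with the human immunogen is shared by all 16 and also cancels.

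Finally, we read the light within linear range, divide by equal actin signals and divide by mouse. None of those steps introduces a species difference.

So we should get a flat plot, with all 16 species near 1.0 relative to mouse, ordinary blot scatter and no systematic trend with lifespan. That would correctly reflect the equal receptor content of the hearts.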